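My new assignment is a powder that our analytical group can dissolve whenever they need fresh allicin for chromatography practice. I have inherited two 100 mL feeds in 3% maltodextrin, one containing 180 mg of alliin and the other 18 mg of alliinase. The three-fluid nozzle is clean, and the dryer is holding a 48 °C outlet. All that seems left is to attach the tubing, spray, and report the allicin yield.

A rushed run with alliinase tucked into the center would probably come out more than 20% low, and I would wrongly blame heat. At these settings the enzyme needs little protection. The likelier culprit would be alliin seeping into the still-liquid middle of each droplet and reacting before anyone wants it to. So I will attach alliin to the inner port and alliinase to the outer. That explanation is unproven, so if my yield disappoints, I will spike the dissolved sample with fresh alliinase. No increase would point to substrate already lost.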